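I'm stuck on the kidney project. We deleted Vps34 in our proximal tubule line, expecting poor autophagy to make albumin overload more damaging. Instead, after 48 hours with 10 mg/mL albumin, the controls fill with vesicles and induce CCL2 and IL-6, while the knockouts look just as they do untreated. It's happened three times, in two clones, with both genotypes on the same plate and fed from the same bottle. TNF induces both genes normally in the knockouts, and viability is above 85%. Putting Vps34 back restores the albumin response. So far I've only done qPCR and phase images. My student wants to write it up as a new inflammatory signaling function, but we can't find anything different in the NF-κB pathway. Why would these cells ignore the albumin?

My best bet is that the albumin never gets in. Vps34 also supports endosomal trafficking, and losing it in proximal tubule cells strands megalin and cubilin inside. That fits your missing vesicles, normal TNF response and rescue, which may simply restore uptake.

Uptake defects vary, so check yours. Give control, knockout and rescued cells 50 µg/mL fluorescent albumin for 15 to 30 minutes in serum-free medium, with a 4°C binding control. Include labeled dextran, and stain for surface and total megalin.

Low albumin uptake with low surface megalin suggests failed recycling, while low dextran too suggests a broader endocytic defect. Then see whether RAP or megalin knockdown blocks cytokine induction in controls. Also compare cytokines at doses giving matched internal albumin. Similar induction points to delivery. If knockouts never reach a load that activates controls, signaling remains untested.

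If uptake is normal, check lysosomal processing with DQ-BSA and compare fatty acid-free albumin, since bound lipids can drive inflammation. I'd hold the signaling paper until you've measured uptake.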